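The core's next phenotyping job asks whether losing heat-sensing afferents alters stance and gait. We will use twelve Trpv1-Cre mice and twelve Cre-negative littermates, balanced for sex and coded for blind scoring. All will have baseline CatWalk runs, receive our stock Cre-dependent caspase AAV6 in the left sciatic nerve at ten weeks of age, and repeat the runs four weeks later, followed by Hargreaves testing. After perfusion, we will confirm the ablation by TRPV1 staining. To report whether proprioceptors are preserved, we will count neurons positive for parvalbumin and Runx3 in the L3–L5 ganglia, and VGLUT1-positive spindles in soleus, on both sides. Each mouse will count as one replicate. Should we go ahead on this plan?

My main question is whether the caspase could kill anything beyond the intended afferents. Trpv1-Cre is active more broadly during development than in adulthood, which would matter if I were crossing to an ablation line. Here the construct arrives at ten weeks, so only cells still making Cre should recombine it. That should largely spare proprioceptors, and the ganglion and spindle counts will test this directly.

AAV6 in the sciatic nerve can also reach motor neurons, but these should lack Cre. The injection itself can injure axons, and the capsid or leaky caspase expression could cause some toxicity. Any of these might alter gait, but the Cre-negative littermates receive the same virus and surgery, so they are the right comparison. Baseline runs account for existing genotype differences. The right leg may compensate for the left, which makes the between-genotype comparison of change more informative than asymmetry alone.

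Injury can reduce parvalbumin staining without killing the neuron, but Runx3 and the VGLUT1 endings in soleus make it unlikely that I would mistake this for cell loss. TRPV1 staining can likewise fall after injury, and the injected controls and Hargreaves results should help separate that from ablation. Heat testing follows the final CatWalk runs, so it cannot sensitise the paw beforehand. Incomplete transduction remains a risk, though I will see it in the histology before interpreting a null result. TRPV1 neurons also carry chemical and deep-tissue signals, so any phenotype belongs to the loss of those neurons rather than to heat sensation specifically.

I don't see a likely failure that the design would leave undetected. Twelve mice per group may miss a subtle effect, but blinding, sex balance and treating the mouse as the replicate make the estimate trustworthy. We will go ahead as planned.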